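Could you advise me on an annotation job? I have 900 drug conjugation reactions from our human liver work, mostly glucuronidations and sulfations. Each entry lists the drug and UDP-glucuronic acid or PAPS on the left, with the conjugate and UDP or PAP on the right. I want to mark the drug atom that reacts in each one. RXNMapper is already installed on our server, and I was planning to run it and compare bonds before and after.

Your plan is reasonable. I would worry if the entries showed only drug and metabolite. The added atoms would then have no source, and RXNMapper can fill the gap by mapping existing drug atoms into the new group. That is probably why it gives more partly correct labels on such records than maximum common substructure (MCS) alignment or LocalMapper.

Your entries include the donor and its leftover fragment, so every atom of the transferred group has a source. There is no reason to change tools on those grounds.

1. Standardise charges and tautomers consistently on both sides.
2. Run RXNMapper on the complete reactions, keeping the cofactors in.
3. List the bonds formed and broken, and label the drug atom that gains a neighbour.
4. Add any symmetry-equivalent atoms.
5. Check a random sample by hand. About 140 reactions gives a margin of five percentage points at 95% confidence if accuracy is near 90%.

Count a label as correct only when the whole set of marked atoms agrees with yours.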